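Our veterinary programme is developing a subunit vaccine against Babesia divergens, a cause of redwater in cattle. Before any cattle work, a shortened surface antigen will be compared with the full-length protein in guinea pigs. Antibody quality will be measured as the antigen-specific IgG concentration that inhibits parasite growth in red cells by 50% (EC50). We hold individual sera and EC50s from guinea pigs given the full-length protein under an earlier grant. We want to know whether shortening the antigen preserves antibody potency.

The central requirement is a newly immunized full-length group. In rabbits, potency per microgram of specific IgG can differ two- to threefold between identically vaccinated cohorts. Testing stored sera beside new ones removes assay drift but retains any such difference. The evidence is narrow and may not carry over to guinea pigs, so step 7 checks for the effect here.

1. We will randomize one batch of animals among shortened antigen, full-length antigen on its original regimen, and negative controls. They will share a facility, an immunization period and the interval from final dose to bleed. Matching the earlier strain and schedule is not a proven substitute.

2. We will fix an equivalence margin in advance and estimate s, the between-animal standard deviation of log EC50, from our records. Group size n will keep t × s × √(2/n) well below the log of that margin, where t is Student's critical value on 2n − 2 degrees of freedom.

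3. All samples will be quantified together by ELISA against the same tag-free antigen. Units will be converted to mass by regression against affinity-purified specific IgG.

4. Purified IgG from every new animal will be titrated, with groups balanced across plates. Individual stored samples will form a separate bridging group, never pooled with the fresh comparator.

5. Specific IgG per well will equal total IgG concentration multiplied by that animal's specific-to-total ratio. A four-parameter logistic fit against log concentration will give one interpolated EC50 per animal. Animals that never approach 50% inhibition will be reported as lower bounds.

6. Using only the concurrent groups, we will report the geometric mean EC50 ratio and its confidence interval. Potency counts as preserved only if the interval lies within the margin. Lack of significance does not establish this.

7. Stored samples will first be compared with their original results, where a change suggests drift or storage damage. If they agree, a difference from the fresh full-length group suggests a cohort or vaccine-lot effect.

If the fresh comparator cannot be included, the comparison will be reported as exploratory.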